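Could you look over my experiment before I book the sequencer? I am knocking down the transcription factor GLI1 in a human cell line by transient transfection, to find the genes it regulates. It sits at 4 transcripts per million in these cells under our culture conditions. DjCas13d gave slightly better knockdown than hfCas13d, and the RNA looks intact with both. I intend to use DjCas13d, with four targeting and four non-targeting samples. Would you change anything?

Go ahead with DjCas13d. I would favor hfCas13d for an abundant target, which activates enough enzyme for DjCas13d to cut bystander RNAs and disturb hundreds of genes despite intact rRNA. Your target is at only 4 transcripts per million, so either enzyme is acceptable and choosing the better knockdown is sensible. Harvest your eight samples together, compare targeting with non-targeting, and validate key hits as usual. Labs report mixed results with these enzymes, so check in the finished counts that the Cas13d transcript held steady between groups.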